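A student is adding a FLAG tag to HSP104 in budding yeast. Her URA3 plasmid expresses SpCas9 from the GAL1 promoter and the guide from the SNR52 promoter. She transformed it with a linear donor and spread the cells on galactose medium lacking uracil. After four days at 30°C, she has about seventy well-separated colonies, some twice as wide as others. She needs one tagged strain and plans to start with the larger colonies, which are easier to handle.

**Question 1. When would taking the larger colonies be a mistake, and is this such a case?**

It is a mistake when the nuclease and guide each have their own copy of the GAL1 promoter. Those copies can recombine, probably deleting part of the editing machinery while leaving the marker. The resulting cells grow freely and tend to form large, unedited colonies, so small ones are the better choice. Her plasmid, however, drives the guide from SNR52. Its single GAL1 promoter has no second copy on the plasmid to recombine with, and her plan is fine.

**Question 2. Does the spread of sizes tell her which colonies carry the tag?**

No. A plasmid with one GAL1 promoter can also give mixed sizes, and size is not known to predict editing in that case. She has no reason to seek out small colonies or to assume that large ones are correct. The evidence for such plasmids is limited, but she can check her own by noting each colony's size beside its genotype.

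**Question 3. How should she get from this plate to a confirmed strain?**

She should restreak eight to twelve convenient colonies and test them by PCR with primers outside the donor arms, running the parent alongside on a gel that resolves the small insertion. She then sequences only the clean positives.

If she needs further candidates, the positive fraction p tells her how many to screen. Testing n = ln(0.05)/ln(1 − p) colonies, rounded up, gives a 95% chance of at least one positive. If p were 0.5, that would be five.

Finally, she should remove the plasmid and compare growth with the parent. Lasting slow growth would suggest a petite mutation or a harmful effect of the tag.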